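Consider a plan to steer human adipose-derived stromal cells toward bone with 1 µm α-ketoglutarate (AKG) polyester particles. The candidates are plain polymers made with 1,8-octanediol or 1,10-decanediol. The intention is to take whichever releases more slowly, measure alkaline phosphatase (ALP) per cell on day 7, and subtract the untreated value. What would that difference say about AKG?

Start with what enters the well. Each repeat unit yields one AKG and about one diol, so treated minus untreated combines the effects of AKG, diol, intact particles and any residues. It cannot isolate AKG, and release rate cannot predict its sign. In mouse MC3T3-E1 cells, octanediol particles raise ALP while decanediol particles can lower it, with the responsible component still unknown. In adipose-derived cells, that reversal is a possibility to check.

Octanediol is therefore the reference. Compare size-matched particles at 20, 60 and 120 µg/mL for viability and ALP per cell, alongside untreated, PLGA-particle and free-diol controls.

Complete hydrolysis sets the free-diol concentration:

Diol (µM) ≈ 1,000 × particle dose (µg/mL) ÷ repeat-unit mass (g/mol).

The repeat masses are about 256 with octanediol and 284 with decanediol, so 60 µg/mL corresponds to about 234 and 211 µM, respectively.

If both polymers are equally tolerated and active, confirm with mineralization and macrophage cytokines, then choose by release. If decanediol harms only as particles, repurify and retest. If that harm remains, or its free diol harms too, use octanediol.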